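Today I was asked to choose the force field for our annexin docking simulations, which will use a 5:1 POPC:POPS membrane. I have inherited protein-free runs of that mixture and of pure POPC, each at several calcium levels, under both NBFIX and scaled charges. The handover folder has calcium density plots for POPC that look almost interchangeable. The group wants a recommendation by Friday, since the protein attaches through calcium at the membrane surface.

My choice depends on calcium touching lipid, and those plots only tell me its depth. NBFIX can leave an ion hydrated at the level where it would otherwise be coordinated, so on POPC it could bind far less and look the same.

I'll count each ion once per frame if its periodic distance to any phosphate or ester carbonyl oxygen is under 0.325 nm, after checking that cutoff against the first radial distribution minimum. For the mixture I must add the serine carboxylate oxygens, which calcium can favor under NBFIX. Omitting them could manufacture a difference.

Then I'll plot mean counts per lipid, using both leaflets, against bulk calcium, taken as 55.5 M times the ion-to-water ratio farthest from the membrane. I also need contact durations and evidence of repeated unbinding.

I can't transfer the POPC ranking to our mixture. Evidence with phosphatidylserine varies, and the affinities may be similar, so I'll compare the mixed runs directly at equal bulk concentration. NMR headgroup order parameters can check POPC, but I won't rely on them for POPS.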